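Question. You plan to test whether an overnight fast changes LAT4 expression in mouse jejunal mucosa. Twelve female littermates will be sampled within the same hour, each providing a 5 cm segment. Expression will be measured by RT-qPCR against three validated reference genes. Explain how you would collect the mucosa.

Model answer. Time of day could confound expression, but all the animals are sampled together. Collection may also mix cell contents with enzymes that continue to act on them, which matters when those enzymes destroy the thing being measured. Scraping can leave LAT4 protein too degraded for Western blots, probably by exposing broken cells to digestive proteases. Blotting therefore calls for washed villi, released slowly with cold EDTA.

This experiment, however, measures the transcript. LAT4 protein may well be cleaved, but that cannot change the amount of its mRNA, and scraping is suitable for RNA work.

I would open and rinse each segment, scrape the mucosa on a chilled surface, and snap-freeze it at once. I would then store it at −80°C and extract RNA with ordinary RNase-free technique.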